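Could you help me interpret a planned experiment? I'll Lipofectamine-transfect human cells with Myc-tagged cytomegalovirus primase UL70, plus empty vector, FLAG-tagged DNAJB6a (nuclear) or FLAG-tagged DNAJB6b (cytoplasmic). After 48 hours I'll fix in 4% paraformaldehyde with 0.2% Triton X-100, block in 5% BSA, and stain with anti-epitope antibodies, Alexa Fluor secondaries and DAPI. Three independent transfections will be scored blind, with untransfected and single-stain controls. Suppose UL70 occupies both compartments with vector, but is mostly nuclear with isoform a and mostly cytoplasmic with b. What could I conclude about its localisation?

Over 48 hours, newly made UL70 encounters its usual transport machinery and, in co-transfected cells, an excess of one DNAJB6 isoform. Its distribution at fixation reflects the accumulated balance of import, retention, export and turnover. Transfection stress is shared with the vector control and would hardly produce opposite shifts.

The vulnerable moment comes in the first minutes of fixation, when Triton opens membranes while formaldehyde is still cross-linking. Some soluble UL70 could escape, exaggerating an anchored pool. To create the whole pattern, however, extraction would have to remove most of the nuclear pool with one isoform and most of the cytoplasmic pool with the other, while sparing both with vector. With 4% paraformaldehyde present from the outset, that is unlikely. Once cross-linked, UL70 has little opportunity to move during blocking and staining, and the single-stain controls address bleed-through from FLAG.

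The result would therefore support isoform-dependent localisation: in cells expressing both tags, DNAJB6a shifts UL70 towards the nucleus and DNAJB6b shifts it towards the cytoplasm. This conclusion applies to the steady-state distribution of tagged, overexpressed proteins. It would not by itself establish direct binding, distinguish transport from retention, or show that endogenous DNAJB6 does the same during infection.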